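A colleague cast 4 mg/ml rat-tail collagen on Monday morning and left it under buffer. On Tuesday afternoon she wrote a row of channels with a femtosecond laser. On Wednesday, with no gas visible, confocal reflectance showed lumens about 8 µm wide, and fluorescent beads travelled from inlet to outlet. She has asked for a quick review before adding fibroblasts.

She can seed as planned. Laser-written channels are at risk when they are made in collagen that has only just set, because they close as the cavitation bubbles collapse. An image taken while gas still props them open can then be misleading. Her gel, however, had been hydrated from Monday morning to Tuesday afternoon, which covers the roughly 24 hours that suffices for this preparation. She also measured after the gas had gone and confirmed continuity before adding cells. Her images can be taken at face value, and no further wait is needed.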